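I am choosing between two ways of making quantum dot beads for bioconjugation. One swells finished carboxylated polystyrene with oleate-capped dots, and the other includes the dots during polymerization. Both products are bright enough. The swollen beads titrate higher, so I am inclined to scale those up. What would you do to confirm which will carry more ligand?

Rank them by what they actually couple, because the order may reverse. Dots end up at the bead surface, probably masking carboxyls, and their oleate apparently inflates the proton count. As a rough guide from a single non-crosslinked system, swelling leaves a third of unloaded capacity and polymerization two-thirds. Dot dose may explain some of that gap.

Prepare replicates of both products, their unloaded counterparts and solvent-only swollen beads, at 5 mg each. Include no-EDC tubes to reveal adsorption. Activate with excess EDC/sulfo-NHS (MES, pH 5, one hour), then add the releasable reporter N-APPA (phosphate, pH 8, overnight), verifying saturation with a larger dose. Remove unbound reporter and cleave with TCEP (4 mM, 45 minutes). Since the beads scatter and absorb light, pellet them and measure only the supernatant, pooled with two washes, at 343 nm.

Compute nmol/mg = 10⁶ × corrected absorbance × mL/(8,000 × path in cm × mg of beads). Favor the higher product, then optimize your real ligand on it, since bulky molecules may attach less.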